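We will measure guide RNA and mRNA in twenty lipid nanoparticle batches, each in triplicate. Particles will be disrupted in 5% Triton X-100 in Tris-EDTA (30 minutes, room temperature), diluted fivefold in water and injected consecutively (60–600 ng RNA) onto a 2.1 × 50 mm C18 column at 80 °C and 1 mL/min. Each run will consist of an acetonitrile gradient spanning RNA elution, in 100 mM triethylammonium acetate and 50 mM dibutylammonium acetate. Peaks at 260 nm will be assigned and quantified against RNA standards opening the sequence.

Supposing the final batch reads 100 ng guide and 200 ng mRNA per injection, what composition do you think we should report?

Triton releases the RNA, but the lipids are still injected, and a gradient covering only RNA elution will leave them on the C18. At roughly 10–20 times the RNA mass, sixty injections could deposit hundreds of micrograms, alongside detergent. Accumulated ionizable lipid can bind RNA, shifting retention, broadening peaks and potentially reducing recovery unequally for guide and mRNA. Opening standards cannot correct that drift, and triplicates share it.

The readings imply 1:2 guide to mRNA by mass, but that should not yet be reported. Clean the column, add a strong organic wash such as isopropanol to each run, intersperse standards, and report the composition after reanalysis.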